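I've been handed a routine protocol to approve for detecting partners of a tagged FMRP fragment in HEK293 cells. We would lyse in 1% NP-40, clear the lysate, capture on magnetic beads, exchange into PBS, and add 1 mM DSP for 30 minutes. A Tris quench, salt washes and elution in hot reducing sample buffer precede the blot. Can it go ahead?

A crosslinker and a discarded pellet in one protocol make me pause, since anything that enlarges a target can send it out with the debris. In intact cells, 0.5–1 mM DSP leaves most of this fragment insoluble, probably by joining its RNA-protein assemblies into networks. For that experiment I'd start near 10 µM and titrate over 0.5–100 µM.

But that loss requires the links to exist when the lysate is spun. Here the spin is over before any DSP is added. By then the bait is on beads, which the magnet collects however large the attached complexes become. The reducing buffer then cleaves DSP's disulfide and releases the partners for blotting.

No crosslinked bait can enter the clearing pellet, so I'll approve the protocol at 1 mM, with the DSP freshly dissolved in dry DMSO as usual.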